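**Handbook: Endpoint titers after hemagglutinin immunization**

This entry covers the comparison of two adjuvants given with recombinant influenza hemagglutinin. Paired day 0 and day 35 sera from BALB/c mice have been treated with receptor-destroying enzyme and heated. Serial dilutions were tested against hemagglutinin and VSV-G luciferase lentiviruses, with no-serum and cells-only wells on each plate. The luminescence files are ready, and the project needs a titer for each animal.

Light is produced when particles enter cells, so anything in serum that blocks entry lowers the reading. Ferret sera can block VSV-G nonspecifically despite enzyme and heat treatment, which makes the RD114-derived envelope RdPro the first choice for that species. These sera come from mice, for which either envelope is reasonable. Keep VSV-G and analyze as usual.

1. Convert each reading to 100 × (sample − cells-only) / (no-serum − cells-only). Treat the viruses separately, because their uninhibited signals differ.
2. Make the routine check that VSV-G remains around 100% at every dilution, allowing for no-serum replicate scatter. Species comparisons are sparse, so your own plates are the best confirmation.
3. Check that day 0 serum spares the hemagglutinin virus, because residual inhibitors or earlier exposure could mimic a vaccine response.
4. Fit each day 35 curve and report the reciprocal dilution giving 50% infectivity. This puts both adjuvant groups on one scale.
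5. Retain VSV-G for subsequent runs, since a flat control needs no substitute. Revalidate when the serum source or treatment changes.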